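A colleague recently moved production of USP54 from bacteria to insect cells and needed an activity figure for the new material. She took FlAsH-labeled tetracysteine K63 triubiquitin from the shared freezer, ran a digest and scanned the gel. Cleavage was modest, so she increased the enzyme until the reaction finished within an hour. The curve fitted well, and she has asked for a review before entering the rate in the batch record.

The rate should not be entered yet, because FlAsH impairs USP54. Turning up the enzyme produced a convenient curve while leaving the interference in place, and a good fit cannot expose it. A sound preparation could thus be recorded as a weak one. There is no established factor for rescuing the number. Desalting is also unreliable, since it is unclear whether bound or free dye does the harm.

She can get a provisional figure from unlabeled chains. For the fluorescent assay, she should change the dye, even though that means making new substrate.

She will need ubiquitin with its terminal glycine swapped for a short tail bearing one cysteine. A tenfold excess of this acceptor goes into 180 µM K63 diubiquitin with E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C. Once the dimer is gone, cation exchange recovers the trimer. Labeling takes an hour at room temperature with 1.1 equivalents of TAMRA–maleimide in PBS containing 1 mM TCEP. She should stop it with 5 mM DTT and clean up by dialysis and size exclusion.

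Next comes the control her attempt lacked. She should pick the enzyme dose on unlabeled chains, then run both substrates side by side and judge them by Coomassie. If the TAMRA chains trail, dye-free tagged chains will test the tail, and plain chains spiked with dye will test the fluorophore.

She can then repeat her digest, beginning at 3 µM chains and 300 nM USP54 in PBS plus 5 mM DTT at room temperature. Aliquots from 1 to 60 minutes go on a 4–12% Bis-Tris gel, imaged before staining. She should expect early fluorescent monomer and lingering unlabeled dimer, reflecting a cut beside the proximal ubiquitin. The batch record should give k_obs, from fitting the uncut fraction to exp(−k_obs·t), as an apparent rate.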